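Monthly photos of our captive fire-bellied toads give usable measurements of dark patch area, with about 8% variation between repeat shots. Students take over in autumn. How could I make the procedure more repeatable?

I'd build a fixed photo station and standardise posture, which is probably your largest source of variation. To check, shoot five toads three times untouched, then three times with repositioning. Variation in the first set points to lighting or analysis, and any extra comes from handling.

1. Fix the camera square to the animal, with two diffuse lamps and locked zoom, exposure and white balance. Include a grey card, ID and a scale level with the skin.
2. For bellies, shoot through a clear-bottomed box, with damp foam gently holding the toad and a spacer keeping compression constant.
3. Photograph before feeding, at the same time of day, after rinsing and blotting.
4. Take three shots, repositioning each time, and average them. If the errors are independent, 8% falls to about 5%.
5. Use one Fiji macro with a fixed thresholding rule. Record dark area both absolutely and as a fraction of an anatomically defined region.
6. Write a one-page guide showing acceptable and rejected photos, and include wet nitrile gloves for handling.

Before autumn, have each student measure the same ten toads as you on the same day. Include your old method too, so that the changeover isn't mistaken for a change in the toads.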